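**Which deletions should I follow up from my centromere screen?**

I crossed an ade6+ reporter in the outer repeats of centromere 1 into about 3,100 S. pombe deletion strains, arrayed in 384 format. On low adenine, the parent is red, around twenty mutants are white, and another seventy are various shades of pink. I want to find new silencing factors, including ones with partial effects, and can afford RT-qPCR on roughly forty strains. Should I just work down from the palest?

**Best answer**

Re-pin the whole array and choose by growth without adenine. Colour finds strong defects about equally well, but your remaining places would go to pinks, which are a poor source of silencing genes. Expect intermediate growers to be roughly four times richer in known factors than intermediate colours. Many deletions may alter pigment without affecting silencing, although that explanation is untested.

1. Pin in quadruplicate onto PMG with no adenine and all other required supplements. Include wild type, clr4Δ as a strong control and sir2Δ as a mild one. Add a plate with adenine to flag sick strains.
2. Incubate at 32°C for about five days, adjusting until sir2Δ separates from wild type.
3. Score colony size as 1 (strong), 2 (intermediate), 3 (slightly above wild type) or 4 (wild type).
4. Take every 1 and 2, even those that looked red. Colour is supporting information, so save no places for pinks.
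5. For each growth and colour class, divide the number of known silencing genes by the number of strains. Extend the growth list if known genes still appear below the cutoff, and check that it includes mild ones.
6. Verify deletions by PCR in the hits and in any known genes you missed.
7. Measure native centromeric transcripts by RT-qPCR, looking for at least twice the wild-type level. Retest negatives with ura4+ at the same site to distinguish adenine-specific artefacts from general effects on reporter silencing.

You can expect about as many known genes from a list roughly half as long. The evidence is limited to semi-quantitative scoring at one insertion site, which is why step 5 matters. Growth can also miss weak effects, such as those of SHREC mutants, and some colour-only hits may be real.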